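Dear colleague,

An effect that comes early and clears can be invisible later. In mice that sicken days after a toxic dose, blood markers of heart injury can rise and normalise before illness appears, probably because leakage subsides and the markers clear quickly. Sampling sick animals then misses the damage.

Similarly, Anaplasma bacteria are counted by the compartments they form inside cells, but these begin emptying before a next-day count. The total comes out low unless a drug halts release beforehand. That brings me to your plan.

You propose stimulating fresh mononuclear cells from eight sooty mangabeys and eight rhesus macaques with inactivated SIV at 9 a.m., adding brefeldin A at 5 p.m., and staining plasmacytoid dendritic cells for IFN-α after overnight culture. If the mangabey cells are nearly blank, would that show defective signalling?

Your working day is an unwatched interval in which a response can come and go. IFN-α leaves the cell as the markers leave the blood, and your drug may arrive after the compartments, so to speak, have emptied. You could call a brief response absent.

Mangabey induction is strong at 2 hours but fades sooner than macaque induction. Please process both species' blood immediately, add brefeldin A at 10 µg/mL at 11 a.m., and harvest 18 hours after stimulation. Before claiming any defect, measure IFN-α mRNA in unblocked cells at 2, 4, 8 and 18 hours, and report size and duration separately.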